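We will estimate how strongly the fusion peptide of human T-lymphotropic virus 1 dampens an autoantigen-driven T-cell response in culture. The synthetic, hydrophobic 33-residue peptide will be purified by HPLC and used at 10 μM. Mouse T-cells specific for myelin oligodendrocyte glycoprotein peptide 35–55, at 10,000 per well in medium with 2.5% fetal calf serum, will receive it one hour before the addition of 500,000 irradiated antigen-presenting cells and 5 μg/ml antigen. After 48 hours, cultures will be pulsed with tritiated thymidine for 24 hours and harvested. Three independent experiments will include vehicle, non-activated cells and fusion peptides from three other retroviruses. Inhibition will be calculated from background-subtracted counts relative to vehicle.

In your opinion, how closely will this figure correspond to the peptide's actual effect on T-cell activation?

Let's start with what thymidine incorporation assumes. It grew up with lymphocytes given soluble stimuli, and it relies on the responders staying alive, being the only cells dividing, and meeting an additive that leaves the label alone. Irradiation and background subtraction deal with the presenting cells, and this peptide has no obvious way to compete with thymidine.

Survival is the fair question, because we are adding something that enters membranes, and dead cells give no counts. The harshest period is the first hour, when only 10,000 cells meet 10 μM peptide. To mimic 50% inhibition, though, we would need to lose roughly half the responders. Strongly lytic peptides are typically cationic and amphipathic, whereas this one is largely uncharged and rich in alanine and glycine. Serum, even at 2.5%, binds some of it, and we then add fifty times as many cells to share the load. Substantial killing seems unlikely. If any of the other fusion peptides leaves counts intact, that argues against general hydrophobic damage, although only a viability stain tests this sequence directly.

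We also assume that the additive stays available. Some will aggregate or stick to plastic and presenting cells, so the free concentration will be below 10 μM. That would matter for a binding constant, but we are asking what this added dose does in this culture, and the T-cells get first access to it.

So we should expect the figure to be a reasonable estimate of how much the peptide suppresses the antigen-driven proliferative response, with the usual scatter of a thymidine assay. A parallel live-cell count is a cheap confirmation. We should describe the result as inhibition of proliferation in the co-culture at a nominal 10 μM, since it does not locate the step in activation that is affected.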